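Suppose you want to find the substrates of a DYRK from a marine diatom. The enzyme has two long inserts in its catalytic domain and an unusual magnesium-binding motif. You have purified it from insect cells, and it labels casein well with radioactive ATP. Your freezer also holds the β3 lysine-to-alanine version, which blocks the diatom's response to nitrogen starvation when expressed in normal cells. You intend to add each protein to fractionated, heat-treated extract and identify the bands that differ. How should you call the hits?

Assay a panel of mutants and pick your negative control from it before you screen anything. In a DYRK this divergent, the lysine mutant can keep about half of normal activity. A real substrate would then be only twice as bright with wild type, and a threefold cutoff would throw it away.

You may object that the mutant blocks the starvation response. But a half-active kinase can be strongly dominant negative, while a nearly dead one leaves cells unaffected. Abundance and partner binding may matter too.

So add an activation-loop tyrosine-to-phenylalanine mutant, changes at atypical loop residues and a catalytic-aspartate mutant. Find the linear period on casein, then run equal amounts of every protein together, in replicate, beside a mock purification. From one unsaturated exposure, calculate 100 × (mutant − mock) / (wild type − mock). Take a well-behaved mutant scoring near zero into the screen, and call bands reproducibly enriched over it.

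The evidence for this caution comes from a single kinase, so your lysine mutant may pass. The panel will tell you.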